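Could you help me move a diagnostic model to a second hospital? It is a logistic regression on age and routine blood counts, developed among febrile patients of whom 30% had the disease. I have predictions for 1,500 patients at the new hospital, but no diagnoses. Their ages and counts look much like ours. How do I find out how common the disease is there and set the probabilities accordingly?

Plan on confirmatory testing of consecutive eligible patients, whatever their scores. About 100 give prevalence within ten percentage points, and 400 within five. Then add logit(measured prevalence) − logit(0.30) to each prediction's log-odds, where logit(x) = ln[x/(1 − x)], and check calibration on held-out confirmed patients.

Your 1,500 predictions cannot replace those tests. Expectation-maximisation, which infers prevalence from scores, can mistake small hospital differences for disease and overshoot by around a fifth, though size and direction vary. Averaging predictions may be less biased, but leans towards your original 30%.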